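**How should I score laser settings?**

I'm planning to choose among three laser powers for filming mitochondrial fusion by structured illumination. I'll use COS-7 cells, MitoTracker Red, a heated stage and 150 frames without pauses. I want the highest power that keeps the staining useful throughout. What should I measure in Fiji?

**Best answer**

Your exposure could displace the label as well as destroy it, and displaced labels still get counted. In single-cell secretion assays, for instance, antibody drifting between capture particles makes idle cells seem active.

Your dye can drift from light-damaged mitochondria into the endoplasmic reticulum and remain fluorescent. Whole-cell brightness may hold up or even increase, persuading you that too harsh a setting is acceptable.

Measure within mitochondria as well as across the cell. Lightly smooth a duplicate stack, recalculate Otsu's threshold per frame, verify that reticulum is excluded, and apply those masks to unfiltered data. Subtract background and normalize both curves to frame one. Favour a power that retains at least 80% of mitochondrial signal, checking separately for rising off-target staining and swelling.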